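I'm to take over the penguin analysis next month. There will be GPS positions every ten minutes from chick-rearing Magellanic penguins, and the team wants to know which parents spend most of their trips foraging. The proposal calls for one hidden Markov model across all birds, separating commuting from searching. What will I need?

I'll need to see where middling movement lands. Pooled two-state models can count slow, looping stretches as transit in seals. Whether penguins at ten-minute steps share that problem is open, and uneven losses could scramble my ranking.

So I'll add a pooled fit with focused search, broad search and transit, compare each bird's search share, and map whatever switches. Both searches count only as putative foraging. If the ranking holds, I'll keep two states. If it changes, slow, winding switches mean reporting three states separately, and anything else means showing both budgets.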